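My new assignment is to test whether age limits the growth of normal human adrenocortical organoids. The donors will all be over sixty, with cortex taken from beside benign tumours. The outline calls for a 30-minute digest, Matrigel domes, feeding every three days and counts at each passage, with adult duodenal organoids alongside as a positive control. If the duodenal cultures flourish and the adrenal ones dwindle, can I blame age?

What does that control actually vouch for? It shows that the method works for the cells it was designed around. A single stem cell can multiply into an organoid while trapped in gel. A population that divides sparingly, and builds by clustering, is probably held back by the same confinement. A thriving control of the first type says little about the second.

Here the duodenum supplies the stem cells, while the adrenal cells need to cluster. Adult adrenocortical cells in domes grow adherently, and most disappear at passaging. So I'd expect dwindling cultures whether or not age matters, and I'd be charging the donors with a loss caused by my plating. I also have no younger adrenal tissue to compare them with.

I'll ask for younger adult donors and grow both groups in matrix-free suspension, where these cells self-assemble and expand. Each well of a 24-well plate gets 1.6% Pluronic F-127 for two hours at room temperature, two PBS washes, and then about 30,000 cells in medium. I'll compare cells recovered per cell seeded at matching passages, stopping at the third, because the slowdown after that is expected and wouldn't by itself implicate age.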